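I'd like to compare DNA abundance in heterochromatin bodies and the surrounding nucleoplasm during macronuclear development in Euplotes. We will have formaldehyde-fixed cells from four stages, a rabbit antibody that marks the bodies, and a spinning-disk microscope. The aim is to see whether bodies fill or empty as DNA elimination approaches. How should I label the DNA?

You will be following a substance while its packaging changes. Any probe whose response changes too can make accumulation look like loss, so a lone counterstain might show your bodies emptying as they fill.

I can't say that this happens in Euplotes. But in Tetrahymena, comparable bodies give little DAPI signal and an intense anti-DNA antibody signal, and are probably DNA-rich. The cause remains open, so other dyes can't be presumed safe.

Label all four stages with both DAPI and a mouse antibody that recognizes double-stranded DNA whatever its sequence. Optimize permeabilization and dilution until contrast is stable, and confirm that DNase removes the staining. Outline bodies with your rabbit marker, then report each label's background-subtracted intensity relative to nucleoplasm. Add FISH for an eliminated repeat if you have a probe, and don't describe a stage as depleted unless the antibody agrees.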